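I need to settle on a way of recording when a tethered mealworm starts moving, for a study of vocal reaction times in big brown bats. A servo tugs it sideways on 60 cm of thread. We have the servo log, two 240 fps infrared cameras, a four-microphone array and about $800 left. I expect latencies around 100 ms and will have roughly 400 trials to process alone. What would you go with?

Use the cameras to define when the worm moves, and automate the scoring. At 240 fps, frames are about 4.2 ms apart, which is plenty for a 100 ms latency. The servo log alone would inflate your latencies, because motor lag and thread slack can add tens of milliseconds that vary between trials, but it's ideal for finding the right second of video.

Spend the money on synchronisation and lighting, probably under $200. Have a microcontroller command the servo, light an infrared LED visible to both cameras, and send a pulse to a spare audio channel at the same instant. If all channels are taken, mix a small pulse into one. Add an infrared lamp so you can expose for 1 ms or less, and frame one camera tightly on the worm against a plain background.

A short script can then find the flash, track the worm and mark the first of three consecutive frames in which its sideways speed exceeds the resting wiggle. Tune it on 20 pulls without a bat, then check about 40 real trials by eye, aiming for agreement within a frame. Use the array to subtract sound travel time from each call, about 3 ms per metre.

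If the bat often hides the worm, put a piezo sensor in the tether close to the worm and record it with the audio, calibrated against video. Alternatively, if your bench pulls show that the servo's delay is constant within a few milliseconds, the command pulse plus that delay will do for obscured trials.

Include some sham pulls with the thread detached, since a bat could hear the servo before the worm moves.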